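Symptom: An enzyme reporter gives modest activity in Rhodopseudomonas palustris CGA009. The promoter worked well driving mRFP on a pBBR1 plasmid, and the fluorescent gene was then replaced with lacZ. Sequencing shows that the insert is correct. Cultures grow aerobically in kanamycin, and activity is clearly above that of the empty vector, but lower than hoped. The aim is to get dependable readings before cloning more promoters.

Likely cause: Many cells may lack the plasmid, even though the culture grows in antibiotic. Kanamycin maintains pBBR1 with mRFP about as well as gentamicin does, but with lacZ cargo or an RSF1010 origin it can leave less than one plasmid per chromosome.

Remedy: Rebuild with a gentamicin marker and select at 300 µg/mL. Do this before adding more kanamycin, which slows growth without a known benefit. Point the marker away from the reporter so that read-through does not inflate activity.

Confirmation: Extract total DNA from both lacZ versions at mid-exponential phase. Run qPCR for the marker and the single-copy chromosomal gene dxs, with standard curves of 90–110% efficiency. Divide marker copies by dxs copies. A value below one means poor maintenance. The mRFP parent cannot stand in for this test.

Also time how quickly each drug arrests wild type, then plate without antibiotic and watch ten days for survivors. Prefer fast, irreversible arrest. Weak killing may explain kanamycin's failures, but that link is unproven, so let your construct's copy number decide.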